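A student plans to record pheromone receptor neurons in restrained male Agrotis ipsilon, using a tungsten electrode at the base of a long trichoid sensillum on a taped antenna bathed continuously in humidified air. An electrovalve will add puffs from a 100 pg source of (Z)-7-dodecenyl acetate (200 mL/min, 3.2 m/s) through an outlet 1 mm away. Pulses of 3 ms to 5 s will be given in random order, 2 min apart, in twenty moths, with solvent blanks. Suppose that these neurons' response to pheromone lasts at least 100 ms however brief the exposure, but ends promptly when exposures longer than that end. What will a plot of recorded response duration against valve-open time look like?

The neurons respond to exposure at the sensillum, whereas the horizontal axis records valve opening, so the question is how closely the two match. At 3.2 m/s, air crosses the 1 mm gap in about 0.3 ms. Transport delay and response latency largely shift both ends of the response together and cancel from its duration. Any remaining difference between onset and offset latency would shift the curve modestly.

Adsorption would not cancel, because pheromone released from surfaces after closure lengthens only the end of the exposure. To erase a 100 ms floor, however, this tail would have to sustain firing for about that long or more. A small dose, a nearby outlet and continuous flushing all work against that, and neurons adapted by a long pulse are less responsive to a weak residue. A small upward offset is more plausible than a different shape, provided that little tubing follows the valve.

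Valve closure also changes the airflow, which could move the sensillum or produce an electrical transient. The jet's dynamic pressure is only about 6 Pa, the antenna is taped, and pheromone receptor neurons are not specialized mechanoreceptors. An artefact would have to add or suppress spikes for tens of milliseconds to distort the plot. That is unlikely, and solvent blanks share the same valve movement and airflow, so they would expose it.

The plot should therefore look like a hockey stick. From 3 ms to about 100 ms of valve opening, response duration should stay roughly flat at 100 ms or a little more. Beyond a somewhat rounded bend, it should rise with a slope near one, reaching about 1 s for a 1 s pulse and 5 s for a 5 s pulse. The briefest pulses may sometimes deliver too little pheromone to evoke a response, but those that succeed should lie on the floor.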